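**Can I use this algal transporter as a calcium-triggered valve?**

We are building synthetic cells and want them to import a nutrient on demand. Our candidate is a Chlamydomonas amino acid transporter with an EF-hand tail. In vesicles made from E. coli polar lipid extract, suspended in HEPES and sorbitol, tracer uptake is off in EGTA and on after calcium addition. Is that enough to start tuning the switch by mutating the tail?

**Best answer**

Not yet, because the switch might be your lipid. That extract contains anionic phospholipids, and sorbitol supplies no counter-ions. Taking away divalent cations under these conditions can shut down uptake, and giving calcium back can restore it whether or not the protein senses anything. You could spend months mutating an irrelevant tail.

Make a new batch with 5 mM EGTA and around 3 mM MgCl₂ present as the vesicles form. Leave out EDTA, and carry magnesium through every wash. Then compare two solutions containing 5 mM EGTA, one without calcium and one with 6 mM CaCl₂, both corrected to pH 7.4. **Each needs about 1.5 mM free Mg²⁺.** The calcium-free one needs extra total magnesium, since unoccupied EGTA binds some.

Run a tailless version in parallel, plus a folded mutant with its calcium ligands changed to alanine, and express rates per incorporated protein. You have a tunable valve if only the intact protein responds.

This behaviour is documented for a different carrier, and membrane damage is the presumed cause. A dye-leakage test would check your own vesicles.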